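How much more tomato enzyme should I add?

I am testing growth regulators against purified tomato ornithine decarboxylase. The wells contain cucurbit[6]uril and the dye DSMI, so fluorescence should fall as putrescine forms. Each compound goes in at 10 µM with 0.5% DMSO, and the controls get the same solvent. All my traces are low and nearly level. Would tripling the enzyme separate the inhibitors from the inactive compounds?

Best answer: Fix the solvent first. DMSO competes with DSMI for the cucurbit[6]uril cavity. It binds weakly, but 0.5% is 70 mM against a micromolar reporter. Expect half the signal at about 0.056% and only a tenth at your level. Extra enzyme cannot displace dye that is already out, and your matched controls are equally blind.

Aim for no more than 0.005% DMSO when you read. Dissolve the regulators in water wherever possible. For the rest, run the reaction without reporter, dilute timed samples at least 100-fold into cucurbit[6]uril/DSMI, and read promptly. That turns 50 µM ornithine into at most 0.5 µM putrescine, so confirm detection using standards with matching substrate and solvent.

The limit rests on little evidence and varies with reporter and buffer concentrations, so titrate DMSO against your complex and against dye alone. Without enzyme, vehicle wells should be almost as bright as solvent-free wells and drop similarly when spiked with putrescine. Try each regulator without enzyme too, since it could bind the host itself.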